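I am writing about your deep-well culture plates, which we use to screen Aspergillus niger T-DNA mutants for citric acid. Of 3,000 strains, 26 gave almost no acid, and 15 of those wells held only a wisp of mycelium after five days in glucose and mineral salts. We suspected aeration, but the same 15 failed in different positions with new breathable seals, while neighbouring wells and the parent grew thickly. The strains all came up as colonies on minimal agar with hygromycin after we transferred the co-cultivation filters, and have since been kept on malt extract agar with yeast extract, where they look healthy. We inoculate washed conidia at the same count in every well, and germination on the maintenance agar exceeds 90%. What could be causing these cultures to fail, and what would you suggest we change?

The 15 strains are most likely auxotrophs, with insertions that leave them needing a vitamin, amino acid or base that malt and yeast extracts supply. Their initial growth on minimal agar does not exclude this, because nutrients carried over with the filter, dying Agrobacterium and background mycelium may feed a young colony. Primary colonies can also contain untransformed nuclei that mask the defect. Nearly every auxotroph will score as a non-producer in glucose and salts, so even a few in the library can make up much of your hit list. Since failure follows the strain through new positions and seals, I would keep your plates and aeration as they are.

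To check, purify the 15 from single spores on your maintenance agar and confirm that they are free of bacteria. Then inoculate washed conidia of these and the parent into your screening medium alone and with each of these additions: 0.1% yeast extract, 0.1% vitamin-free casamino acids plus tryptophan, a vitamin mix, or adenine plus uridine. Rescue within three to five days points to the class of nutrient, which you can then narrow down with single compounds. Use 5 to 10 mM uridine, as yeast extract alone may not rescue pyrimidine mutants. If nitrate is your only nitrogen source, include an ammonium well to catch assimilation mutants. Rescue by methionine can likewise indicate a block in sulfate assimilation.

If supplements do not help, the next candidate is sensitivity to the low pH, high sugar or scarce trace metals typical of citric acid media. Test medium buffered near pH 5.5, with 1% glucose, or with full trace elements, changing one at a time. Spotting washed conidia on ordinary minimal agar alongside is useful, since good growth there favours this explanation. Keep the strains well apart so that they cannot feed each other.

Score these 15 as growth failures for now, and retest acid production once growth is restored. Use the minimum defined supplement and treat the parent identically, because yeast extract adds nitrogen and manganese that can suppress citrate accumulation. In future screens, record growth and express acid relative to biomass or glucose consumed.

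The other 11 strains, which grew but made almost no acid, are your better candidates, and I would follow those up first.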